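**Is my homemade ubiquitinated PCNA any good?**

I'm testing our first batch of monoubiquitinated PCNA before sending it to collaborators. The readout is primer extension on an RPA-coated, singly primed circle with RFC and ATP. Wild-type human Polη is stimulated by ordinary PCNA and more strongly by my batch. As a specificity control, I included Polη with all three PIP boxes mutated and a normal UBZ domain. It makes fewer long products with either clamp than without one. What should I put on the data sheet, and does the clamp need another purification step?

**Best answer**

That is the pattern good reagents should give, so it is no reason to repurify.

It is natural to expect a polymerase that lacks its PCNA-binding boxes to ignore the clamp. However, RFC still loads that clamp onto the DNA, which apparently makes the primer end harder to reach. Wild type copes by using PIP1 and PIP3, near its catalytic domain. Your control cannot. Its UBZ doesn't help either, since stimulation through ubiquitin needs at least one PIP box. A data sheet requiring no effect or a partial rescue would condemn good clamp batches.

Here is how I would document it.

1. Run both polymerases with no clamp, ordinary PCNA and your batch. Start around 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM clamp trimer. Use 50 mM NaCl and 10 mM magnesium chloride, with ATP and dNTPs, for 10 minutes at 30°C.

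2. Make sure the no-clamp lanes are easy to measure but unsaturated. Compare them with trusted polymerase stocks to confirm normal catalytic activity.

3. Choose one product length and calculate the fraction of primers extended beyond it. Divide each clamp lane's fraction by the same enzyme's no-clamp fraction.

4. Specify wild-type ratios above one, with the modified clamp higher. This is your evidence that the batch loads and that its ubiquitin is functional. Specify mutant ratios below one for both clamps.

5. Repeat the mutant reactions without RFC. Inhibition caused by loading should disappear. If it persists, look at the storage buffer or contaminants.

6. If a later run gives equal mutant lanes, check loading and saturation. If the mutant is stimulated, suspect a swapped tube or contaminating polymerase.

The evidence for this behavior is limited and qualitative, so get your numerical ranges from replicates with verified proteins. Put the conditions on the sheet too. Your collaborators may see something different at other protein ratios, or on linear DNA that PCNA can slide off.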